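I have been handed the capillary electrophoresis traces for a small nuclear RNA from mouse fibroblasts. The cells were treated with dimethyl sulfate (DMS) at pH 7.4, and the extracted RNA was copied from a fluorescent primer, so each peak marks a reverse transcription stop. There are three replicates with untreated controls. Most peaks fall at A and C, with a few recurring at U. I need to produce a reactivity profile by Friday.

Those recurring U peaks come from RNA made in cells, so they could be pseudouridines, which sequence as U but appear more reactive toward DMS. Masking them would erase that clue. I'll plot those exceeding the controls separately and omit them only from folding restraints. Before invoking structure, I'll treat RNA that never saw DMS with the carbodiimide CMCT, then alkali, which leaves adducts on pseudouridine, and compare stops against a sample without CMCT. Evidence for this link is thin and mixed, so until I've checked, my label is "possible pseudouridine, alternatively an unusual local environment."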